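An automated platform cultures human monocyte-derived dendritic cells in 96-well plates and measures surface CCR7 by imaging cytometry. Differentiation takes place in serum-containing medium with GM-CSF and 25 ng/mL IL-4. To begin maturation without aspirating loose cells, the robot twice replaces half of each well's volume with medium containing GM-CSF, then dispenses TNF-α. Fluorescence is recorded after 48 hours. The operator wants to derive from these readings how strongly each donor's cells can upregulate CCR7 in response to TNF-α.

Taken directly, the readings would probably understate that capacity, because they reflect TNF-α induction opposed by residual IL-4. After n exchanges that each retain a fraction f, the concentration is C = C₀ × fⁿ. Ignoring consumption, 25 × 0.5² leaves about 6 ng/mL, and even 1 ng/mL suppresses CCR7.

It follows that f must be small. Pellet the cells and wash three times with cytokine-free RPMI, retaining at most 5% each time, which leaves about 0.003 ng/mL or less. Then incubate for 48 hours in IL-4-free RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α before imaging.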